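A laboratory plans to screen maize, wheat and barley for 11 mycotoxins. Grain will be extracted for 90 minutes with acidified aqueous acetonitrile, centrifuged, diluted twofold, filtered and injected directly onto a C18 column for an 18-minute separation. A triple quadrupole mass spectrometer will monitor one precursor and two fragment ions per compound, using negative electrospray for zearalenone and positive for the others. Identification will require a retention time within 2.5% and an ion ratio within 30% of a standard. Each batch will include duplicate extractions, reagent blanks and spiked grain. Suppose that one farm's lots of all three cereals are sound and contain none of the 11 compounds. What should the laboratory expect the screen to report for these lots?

An extract injected without cleanup contains many grain components, so the first question is whether one could pass for a mycotoxin. It would have to elute within 2.5% of the standard, which is 15 seconds either side at 10 minutes, share the precursor mass in the correct polarity, yield both fragments, and produce them in about the right ratio. A stray peak in one transition is quite plausible, particularly for small, early-eluting compounds such as deoxynivalenol. Meeting all the conditions together at a reportable intensity is unlikely. Solvent impurities face the same tests and would also appear in the reagent blanks.

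Carryover from standards or spiked grain is a different matter, because it is authentic toxin and would pass identification. Fumonisins and ochratoxin A can linger in an injector. However, a rough carryover of 0.1% would need a preceding injection about a thousand times the reporting limit to produce a false result. Ordinary spikes are well below that, and a blank placed after the highest standard would reveal it.

Co-extracted material will probably also suppress or enhance ionisation. That affects detection limits and the concentrations measured in contaminated grain, but it only scales an existing signal and cannot create one from an absent compound. The spiked grain shows whether each toxin would have been seen in that matrix.

The laboratory should therefore expect all 11 mycotoxins to be reported as not detected in the maize, wheat and barley lots, meaning below the detection limit for each compound and cereal. The chromatograms may show background and occasional peaks that fail the identification criteria. Duplicates should agree, reagent blanks should be negative, and the spiked grain should be positive for the added compounds.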